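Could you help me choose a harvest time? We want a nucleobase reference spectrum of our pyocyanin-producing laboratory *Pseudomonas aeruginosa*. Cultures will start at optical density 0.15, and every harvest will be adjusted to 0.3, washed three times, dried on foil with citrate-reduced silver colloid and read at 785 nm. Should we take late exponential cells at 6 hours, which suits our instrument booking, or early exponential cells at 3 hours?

Most people would worry that the younger culture supplies too few cells, but your density adjustment takes care of that.

I would look instead at what happens after the last wash, when living cells are left to dry. Washing removes only what surrounds a cell. If a later step damages it, whatever was inside can reach the detector, including products that were awaiting export.

Here, 90 minutes of drying cuts viable counts a hundredfold or more, and apparently spills the cells' contents onto the silver. Your 6-hour reference could therefore be largely a pigment spectrum, filed under nucleobases.

Pyocyanin can dominate even after thorough washing, on a schedule that differs from its build-up in broth. In one laboratory strain it dominates at 6 hours, yet is insignificant at 3 and 24 hours. Its origin inside the cells is inferred, and the timing may differ in your hands.

Take 3 hours as your provisional choice, and confirm it against 6 and 24 hours, in triplicate on three separate days. Compare whole patterns with standards on your own colloid. You want nucleobase bands near 663, 735 and 799 cm⁻¹, without the pyocyanin pattern near 1350, 1560 and 1600 cm⁻¹. Keep the early harvest if it gives you that reproducibly.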